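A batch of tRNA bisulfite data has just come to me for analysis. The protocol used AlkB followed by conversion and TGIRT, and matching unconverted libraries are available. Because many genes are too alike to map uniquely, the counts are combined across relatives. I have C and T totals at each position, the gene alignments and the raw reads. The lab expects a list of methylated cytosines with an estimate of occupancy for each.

Above all, I must check each candidate for expressed relatives encoding U where others encode C. These can add false C reads, because TGIRT often misreads AlkB-resistant modified uridines, probably acp3U around position 20. At mixed sites, I'll distinguish relatives by bases elsewhere and use unconverted reads to find the U members' share and their C miscall rate. Multiplying those gives the retention expected without methylation. A call requires a clear excess over that, or retention in separately assigned C members. Treating U members as mere dilution would have me scaling up an artefact.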